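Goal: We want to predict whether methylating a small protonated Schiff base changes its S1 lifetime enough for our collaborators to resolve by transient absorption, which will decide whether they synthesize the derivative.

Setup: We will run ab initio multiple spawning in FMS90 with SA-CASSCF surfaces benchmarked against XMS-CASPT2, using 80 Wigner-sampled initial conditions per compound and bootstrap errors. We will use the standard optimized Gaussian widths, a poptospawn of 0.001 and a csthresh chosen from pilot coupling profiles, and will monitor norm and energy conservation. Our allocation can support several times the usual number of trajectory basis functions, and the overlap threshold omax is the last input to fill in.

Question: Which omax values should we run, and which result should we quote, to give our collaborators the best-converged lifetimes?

Our spare allocation makes it tempting to push omax toward one and quote the highest value we can afford. That would make sense if omax only rejected children that overlap too much with basis functions already on the target state. Raising it would then admit more functions, until near linear dependence caused trouble.

However, in FMS90 the same threshold can also set the minimum overlap that a child must have with its parent. Raising it then loosens one test while tightening the other. A child's momentum is adjusted to conserve energy, which lowers its overlap with the parent, especially across a larger gap. A high omax can therefore reject useful spawns, leave population stranded on S1 and lengthen the apparent lifetime. We are fairly sure of this double use, though some versions provide a separate parent threshold.

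The error need not cancel between our compounds. Methylation may change the gaps and velocities at which trajectories reach the coupling region, so one molecule could lose more spawns than the other. We could then predict a difference that is mostly numerical.

Our existing checks would not expose this. A basis missing important children can conserve norm and energy perfectly well, and bootstrapping measures only the scatter among initial conditions. The low poptospawn and piloted csthresh make it unlikely that we miss attempts to spawn, but they cannot ensure those attempts succeed. The XMS-CASPT2 benchmark addresses the surfaces, which is a separate matter.

We should therefore run omax values of 0.4, 0.5, 0.6 and 0.7 for both compounds, reusing each compound's 80 initial conditions, and look for a stable middle range. Before launching, we should read the spawning routine in our build to confirm which tests use omax. During the scan, we should count rejected spawns by cause, so that we don't mistake consistently blocked transfer for convergence.

We will quote the lifetimes at 0.6 if its neighbors agree within sampling error, giving bootstrap intervals and the spread across that range. We should recommend synthesis only if the difference stays resolvable by our collaborators throughout it. If no stable range appears, we should report the prediction as unconverged.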